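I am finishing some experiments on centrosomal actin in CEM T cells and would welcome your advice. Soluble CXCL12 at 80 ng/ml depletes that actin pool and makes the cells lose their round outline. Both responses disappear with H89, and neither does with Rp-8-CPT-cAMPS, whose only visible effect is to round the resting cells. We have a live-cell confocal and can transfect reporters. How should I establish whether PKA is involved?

Your most useful experiment is to repeat the Rp treatment at about 20 ng/ml CXCL12. Trusting the more selective drug at 80 ng/ml risks a false negative, because it competes with cAMP. The concentration needed for half inhibition is approximately Ki × (1 + [cAMP]/Ka), with Ki the inhibition constant and Ka the cAMP level that half activates PKA. Your resting cells suggest that the drug gets in and works until cAMP climbs. H89 competes with ATP and avoids that difficulty.

Start by pretreating with 200 µM antagonist for 30 minutes, then give 0, 10, 20, 40 or 80 ng/ml chemokine. Judge inhibition at a reduced dose that still produces a convincing vehicle response. If you later use coated surfaces, titrate afresh.

Next, give every treatment a matching unstimulated sample, so that baseline effects cannot pass for inhibition. Compare the induced changes in centrosomal actin and in roundness, taking the latter at about five minutes as 4 × area/(π × major axis²).

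Then record cAMP and PKA reporters at ten-second intervals. Gi coupling does not settle which way cAMP moves, and in CEM cells CXCL12 briefly pushes it up. Look for signals within tens of seconds, ahead of deformation. Calcium supplies at least part of the rise, which you can test with BAPTA-AM at 20 µM for 30 minutes. Avoid substituting forskolin for chemokine, since a large, lasting cAMP increase rounds T cells.

Finally, dislodge anchored type II PKA with cell-permeant Ht31, at 20 µM for an hour, alongside its inactive control. Use 80 ng/ml here, because cAMP cannot outcompete this peptide.

Claim a PKA contribution only if early activation, inhibition at low stimulus and Ht31 all agree, and present both doses. This reasoning rests chiefly on inhibitors in a single line, so check whether the PKA reporter really breaks through at 80 ng/ml. If it stays suppressed while the cells respond, investigate what else H89 inhibits.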